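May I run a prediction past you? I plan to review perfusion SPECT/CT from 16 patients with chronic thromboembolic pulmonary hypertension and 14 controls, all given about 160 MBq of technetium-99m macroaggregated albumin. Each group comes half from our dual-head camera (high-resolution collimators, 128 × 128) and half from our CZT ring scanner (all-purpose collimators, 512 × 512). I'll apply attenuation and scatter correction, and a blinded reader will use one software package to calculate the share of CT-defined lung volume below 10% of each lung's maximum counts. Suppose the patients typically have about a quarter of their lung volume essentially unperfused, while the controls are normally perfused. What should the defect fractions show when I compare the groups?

Macroaggregated albumin lodges in the small pulmonary vessels in proportion to blood flow, so lung beyond an occluded artery receives very little. Your threshold is relative to each lung's own maximum, which largely cancels differences in injected activity and detector sensitivity. Normally perfused tissue should mostly sit well above 10%, even with the gravitational gradient, apart from a thin rim at the edges and bases where blur and breathing lower the counts.

I do wonder about pooling two cameras, since their resolution and noise differ, and that can move both the maximum and the defect borders. But to create a group difference, the scanner would need to be associated with diagnosis. You have eight patients and seven controls on each, so any offset falls equally on both groups. It might add a few percentage points of spread, as a rough estimate, but defects occupying a quarter of the lungs are generally segmental or lobar, several centimetres across and readily resolved by either system. That shouldn't hide the difference either.

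So I would expect clearly higher defect fractions in the patients, roughly 20 to 25%, against zero to a few percent in the controls. Patients may read somewhat below their true unperfused share because counts spill into the defects from neighbouring lung. The separation should be evident on each camera and in the pooled comparison, and you can attribute it to the difference in perfusion.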